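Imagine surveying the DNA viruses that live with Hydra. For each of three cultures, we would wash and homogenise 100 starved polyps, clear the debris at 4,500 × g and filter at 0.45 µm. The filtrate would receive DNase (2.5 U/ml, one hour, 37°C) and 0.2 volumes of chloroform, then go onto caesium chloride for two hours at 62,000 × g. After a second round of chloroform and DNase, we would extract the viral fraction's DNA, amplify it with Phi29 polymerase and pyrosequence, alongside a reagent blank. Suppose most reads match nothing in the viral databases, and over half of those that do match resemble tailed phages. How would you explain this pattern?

Let's follow what each step selects. Washing and starvation remove loose microbes and food but leave Hydra's resident bacteria. Homogenising releases their phages, along with cellular DNA. Could that DNA explain the pattern? Spinning and filtration remove most cells, chloroform opens remaining membranes, and DNase attacks the exposed DNA twice. Caesium chloride adds a density separation, although it can inhibit DNase if carried over. Some DNA may survive, but bacterial genomes are only a small part prophage, so dominant contamination would give abundant ordinary bacterial genes. We can check for those and for Hydra sequences, while the blank covers reagent DNA.

Our treatments also shape the proportions. Filtration loses the largest viruses, chloroform damages enveloped ones, and the gradient favours dense particles, all of which enriches tailed phages. Phi29 favours small single-stranded circles, so it would hardly create a tailed-phage majority.

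We would therefore explain the matches as real phages of Hydra's bacterial community. Most reads go unassigned because viral diversity is poorly represented in databases and short, divergent sequences are hard to recognise, though not every unknown read need be viral. The phage majority describes the identifiable part of this preparation, rather than exact proportions in the animal.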